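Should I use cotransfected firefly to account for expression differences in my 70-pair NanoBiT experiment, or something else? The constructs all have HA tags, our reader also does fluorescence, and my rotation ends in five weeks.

Use the HA tags. Firefly reports transfection efficiency, but can't tell you how much of each fusion was made.

1. This week, pilot a few pairs with a GFP plasmid at 5 to 10% of total DNA. Read fluorescence before adding substrate to flag poor transfections.
2. In week two, run anti-HA Westerns on each unique construct, with a total protein stain. Dot blots are faster, but need singly transfected samples because both partners carry HA.
3. In weeks three and four, run all 70 pairs on three separate days, comparing each with its constructs paired with an unrelated partner.
4. Keep week five for blotting key pairs and retesting with adjusted DNA amounts.

Use expression to flag doubtful results rather than dividing by it, which overcorrects if background rises less than proportionally. To check, plot log signal against the log product of both partners' HA levels for a few dozen unrelated pairs. If they follow a tight line, score candidates by their height above it.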